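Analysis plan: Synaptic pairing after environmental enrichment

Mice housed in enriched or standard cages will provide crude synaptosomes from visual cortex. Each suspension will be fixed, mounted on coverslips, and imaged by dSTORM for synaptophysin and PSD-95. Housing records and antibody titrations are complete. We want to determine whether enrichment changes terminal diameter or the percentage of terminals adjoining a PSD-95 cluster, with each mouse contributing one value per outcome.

Formaldehyde will be avoided because even brief, chilled, glycine-quenched exposure clumps suspended synaptosomes, enlarging objects and creating pairs that size filters miss. Suspensions in PBS will instead receive 2 mM ethylene glycol bis(succinimidyl succinate) (EGS) for 10 minutes, then 50 mM glycine for 30 minutes at 4°C. Being negatively charged, the particles will bind to polylysine-coated glass over one hour without centrifugation. Unfixed material aggregates too, so we will limit pelleting and delays. Pairing will be interpreted only after parallel staining shows that objects positive for both VGLUT1 and VGAT, which suggest aggregates, are rare.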